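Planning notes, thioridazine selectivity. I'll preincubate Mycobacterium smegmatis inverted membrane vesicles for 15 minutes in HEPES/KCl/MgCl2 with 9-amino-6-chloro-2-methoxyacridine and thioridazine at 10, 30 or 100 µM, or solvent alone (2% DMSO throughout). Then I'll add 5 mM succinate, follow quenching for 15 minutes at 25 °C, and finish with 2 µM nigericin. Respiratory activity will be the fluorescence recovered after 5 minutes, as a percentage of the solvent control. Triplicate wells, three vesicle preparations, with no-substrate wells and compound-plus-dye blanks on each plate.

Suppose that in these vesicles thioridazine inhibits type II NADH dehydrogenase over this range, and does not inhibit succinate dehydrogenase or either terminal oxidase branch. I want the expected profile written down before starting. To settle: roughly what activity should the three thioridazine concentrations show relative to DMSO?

Succinate feeds electrons to menaquinone without passing through type II NADH dehydrogenase, so enzyme selectivity alone predicts about 100% activity throughout. However, the dye reports the pH gradient, which depends on leakage as well as pumping.

Thioridazine is a very lipophilic amine with a pKa near 9.5. Its neutral form crosses membranes and takes up protons in the acidic lumen, while its cation accumulates in the bilayer and increases leakage. Assuming roughly 0.1 to 0.5 mM membrane lipid, even partial partitioning of 30 to 100 µM drug gives several to tens of mole percent, enough to compromise the gradient. Compound-plus-dye blanks would reveal optical interference, but neither they nor the no-substrate wells can reveal uncoupling.

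The expected profile is therefore a dose-dependent fall, roughly to 60 to 90% of DMSO at 10 µM, 20 to 60% at 30 µM and near zero at 100 µM, with the midpoint depending on vesicle concentration. This would not contradict the assumed enzyme selectivity. Selectivity is better tested by comparing oxygen consumption on succinate and NADH, where succinate oxidation should persist or accelerate. Loss of ATP-driven quenching at the same doses would support gradient dissipation.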